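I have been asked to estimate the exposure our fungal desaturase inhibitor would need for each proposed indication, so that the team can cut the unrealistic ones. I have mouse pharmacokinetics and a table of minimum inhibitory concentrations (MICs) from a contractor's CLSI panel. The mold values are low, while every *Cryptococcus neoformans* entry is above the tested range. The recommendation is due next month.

A cryptococcal MIC for a membrane-directed drug can depend on how much CO2 the cells grew in. CLSI plates get room air, whereas tissue supplies about 5% CO2, which can make this yeast more susceptible. If I build on these entries, I could overstate the required exposure many times over and cut a workable indication.

I will therefore order matched plates, one in air and one in 5% CO2, sharing an inoculum and both kept at 35°C for 72 hours. I will specify MOPS-buffered RPMI at pH 7 with no serum or Tween 80, a final pH check, and adequate drug-free growth in each atmosphere.

For every isolate I need shift = MIC(air)/MIC(CO2), which will be a lower bound if air remains off scale. If it is reproducibly fourfold or greater, I will base my estimate on the CO2 value and show both. Failure in both atmospheres would justify cutting the indication. Until then, I will mark it undecided.

For this mechanism, the evidence is a single compound, and my estimate cannot establish efficacy in infection.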